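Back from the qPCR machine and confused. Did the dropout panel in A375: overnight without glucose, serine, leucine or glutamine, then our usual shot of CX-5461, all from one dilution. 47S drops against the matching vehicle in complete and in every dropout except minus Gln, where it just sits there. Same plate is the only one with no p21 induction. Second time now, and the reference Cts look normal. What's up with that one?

My best bet is that your usual dose is too low without glutamine. Glutamine withdrawal can leave 1 µM CX-5461 unable to lower pre-rRNA, for reasons still unclear. RPL5 and RPL11 are still made, but nothing diverts them to MDM2, so p53 and p21 stay flat.

Repeat with vehicle, 1, 3 and 10 µM for eight hours, with and without glutamine, measuring 47S and p53. About 10 µM may restore both, though that needs testing in A375. Take the lowest dose that does, and check γH2AX and RPL5/RPL11 dependence by knockdown, since CX-5461 also hits topoisomerase II. Suspect a downstream block only if 47S falls without p53 rising.

Meanwhile, express today's vehicle samples relative to the complete-medium vehicle, because normalising within each medium hides baseline shifts. If 47S in the minus Gln vehicle is already near drug-treated levels, you may have hit the floor instead. Do the same for p21, which may be flat because starvation has already raised it.

Processing could also have stalled, with old precursor lingering after transcription stops. A 30 minute pulse of 1 mM EU at the end of treatment will separate the possibilities. Dim nucleoli in vehicle mean transcription was already off, while labelling that disappears with drug despite steady 47S points to slow processing. Labelling that survives the drug means that dose isn't acting. Your shared dilution clears the stock, but check that bottle's pH, as CX-5461 is poorly soluble unless acidic. You can also try BMH-21, titrating from 1 µM since its p53 response can be blunted too.

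To tie the effect to glutamine, restore 2 to 4 mM about four hours before your usual dose and look for recovery of both responses. Add a starved pair given the four ribonucleosides, around 100 µM each, to ask whether nucleotides are limiting.

If you need a milder condition, try two to four hours of withdrawal or titrate from 0.1 to 0.5 mM, though that range can still blunt the response.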